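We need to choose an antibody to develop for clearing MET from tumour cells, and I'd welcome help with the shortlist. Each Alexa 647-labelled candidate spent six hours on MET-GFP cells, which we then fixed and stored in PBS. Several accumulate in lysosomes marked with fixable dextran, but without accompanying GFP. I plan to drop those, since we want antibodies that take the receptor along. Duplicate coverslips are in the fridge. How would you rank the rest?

Keep those candidates for now, as they could be your best. GFP delivered to lysosomes can be invisible even in fixed, PBS-stored cells, possibly because some acidity persists. That explanation is untested and the effect's generality is unknown, but checking is cheap.

Photograph the duplicates, soak them for 20 minutes in room-temperature neutral PBS with 0.25 mg/mL saponin, and photograph them again in neutral buffer without changing settings. Subtract background and compare GFP in dextran-positive organelles. Any antibody whose lysosomes turn green, beyond a no-antibody control, belongs back on the shortlist. Confirm actual MET loss by immunoblot before choosing.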